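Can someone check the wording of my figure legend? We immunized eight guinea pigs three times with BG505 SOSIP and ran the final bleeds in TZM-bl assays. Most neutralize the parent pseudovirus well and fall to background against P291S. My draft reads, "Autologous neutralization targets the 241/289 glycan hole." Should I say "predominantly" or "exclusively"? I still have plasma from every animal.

Neither is justified yet, because P291S also stops C3/V4 antibodies. Run S241N, P291S and T465N separately beside mutants at 339, 392, 357–360 and 396, flagging titers below half the parent ID50.

S241N loss with C3/V4 mutants spared favors the hole, once a footprint excludes fusion-peptide antibodies. Loss at 357–360 or 396 means only "C3-region." Additional 339/392 dependence, with S241N tolerated, favors C3/V4. Additional T465N loss, with both other knock-ins tolerated, favors C3/465, though that distinction remains unvalidated. Until then, your legend should read "P291S-sensitive, epitope unresolved."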